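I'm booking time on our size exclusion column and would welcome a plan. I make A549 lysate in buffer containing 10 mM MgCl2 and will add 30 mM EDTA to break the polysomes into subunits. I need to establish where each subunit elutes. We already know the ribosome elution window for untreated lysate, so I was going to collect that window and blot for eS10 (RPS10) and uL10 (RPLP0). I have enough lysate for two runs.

Collect the entire elution and let rRNA tell you where the subunits are. Removing magnesium loosens the ribosome, and 30 mM EDTA appears to release practically all eS10. Expect it late, well away from 18S rRNA, in fractions you were planning to discard. Some uL10 will also turn up without 28S rRNA.

1. Divide one lysate between your two runs. Leave half untreated in magnesium and add EDTA to the rest, with the column equilibrated to match each sample. Reserve input from both.

2. Keep all fractions through the end of the small-protein region, and take both RNA and protein from each.

3. Map 18S and 28S rRNA against absorbance for each run. Your old window may not transfer, since EDTA-treated subunits are less compact and elute slightly earlier than native subunits.

4. Blot the full series beside input. Do not assign the treated small subunit from eS10, and accept a replacement only if it follows 18S in your buffer. Count uL10 as marking the large subunit only where 28S is present.

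5. Estimate release for each protein. Divide each band's signal by the proportion of that fraction loaded. Sum these corrected values over the late fractions lacking the corresponding rRNA, then divide by the corrected total over all fractions.

6. Confirm that polysomes and 80S ribosomes have collapsed, using a small aliquot on a gradient if your column cannot resolve them. Check that the rRNA is intact as well. A full-length band in late fractions then points to release rather than degradation.

The expectation for eS10 rests on limited, qualitative evidence, so these runs will also be your check in A549 cells. Late elution will not tell you whether it is alone or in a small complex. You can still use it as usual for the untreated run.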